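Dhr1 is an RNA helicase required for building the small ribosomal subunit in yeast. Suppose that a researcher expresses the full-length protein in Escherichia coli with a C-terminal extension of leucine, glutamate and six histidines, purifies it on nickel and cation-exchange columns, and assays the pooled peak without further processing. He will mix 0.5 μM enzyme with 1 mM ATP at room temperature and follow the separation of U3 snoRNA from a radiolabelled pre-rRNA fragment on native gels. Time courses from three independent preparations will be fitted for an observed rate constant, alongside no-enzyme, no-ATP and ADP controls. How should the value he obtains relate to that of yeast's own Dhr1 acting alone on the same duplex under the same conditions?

The first place the two enzymes could diverge is in the bacterium. The chain is made with eight extra residues and without yeast modifications, and some of it may be truncated or misfolded. Because the tag is C-terminal, prematurely terminated chains are largely left behind on loading the nickel column. Cation exchange then removes more fragments and tends to exclude protein carrying bacterial RNA. Some inactive full-length enzyme could remain, and below saturation a half-active preparation could halve the observed rate. With enzyme in excess over a trace duplex, that would be a modest shift, and it would matter little near saturation.

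The tag stays on all the way into the assay, so it is fair to ask whether it interferes. The C-terminal domains of DEAH helicases help grip RNA, but a large effect would require this short extension to disrupt their folding or obstruct a contact. The ATPase motifs lie far away in the sequence, and a small, probably flexible tail on a protein of roughly 145 kDa is usually tolerated. Nothing you describe suggests otherwise.

Elution salt also travels with the pooled peak. As a rough example, a tenfold dilution from 300 mM adds 30 mM, which could alter RNA binding. He should count it in the final buffer, but it creates no difference between enzymes compared under the same conditions. From there, the label moves from the duplex band to the free-strand band, and his controls account for spontaneous or ATP-independent release. Any reannealing would affect both enzymes' measurements.

I would expect his rate constant to approximate that of yeast's own Dhr1 acting alone, within ordinary variation in active enzyme between preparations. He can report it as the observed unwinding rate for that duplex at 0.5 μM enzyme and 1 mM ATP, without needing to remove the tag.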